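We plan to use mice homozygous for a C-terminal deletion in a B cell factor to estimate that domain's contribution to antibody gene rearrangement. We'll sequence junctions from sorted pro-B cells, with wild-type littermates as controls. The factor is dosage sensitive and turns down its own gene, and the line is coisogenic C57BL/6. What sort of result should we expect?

Strain differences in antibody genes are the usual concern, but your uniform background removes them.

What concerns me is that equal gene copies needn't give equal amounts of a self-regulating product. When a regulator is plentiful, its usual requirements can loosen. Bacteria that overproduce the activator BjaR, for example, fire its reporter without the inducer. Your deletion could raise protein two- to threefold, probably by disabling feedback, so any rearrangement defect, however plain, may understate the domain's role. Not every readout responds to dosage, so this needs checking.

Breed the deletion over a null allele from the beginning, alongside your homozygotes. Before making libraries, stain pro-B cells for a part of the factor that the mutant keeps. Examine both genotypes, and take your estimate from the one nearer wild-type abundance. If homozygotes reach double or more, expect that to be deletion-over-null.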